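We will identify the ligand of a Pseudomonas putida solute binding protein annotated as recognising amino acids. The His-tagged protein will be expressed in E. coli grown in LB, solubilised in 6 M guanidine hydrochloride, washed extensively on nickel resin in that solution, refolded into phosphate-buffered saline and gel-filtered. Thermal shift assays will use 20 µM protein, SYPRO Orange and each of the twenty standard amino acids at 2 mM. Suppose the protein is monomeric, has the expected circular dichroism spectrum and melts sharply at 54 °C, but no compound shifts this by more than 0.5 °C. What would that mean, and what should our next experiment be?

A flat thermal shift screen could mean that I offered the wrong compounds, that the site was already occupied, or that the protein cannot report binding. Occupancy would normally be my first suspicion, since solute binding proteins often carry ligand through purification and LB is rich in amino acids. Here, though, the protein was unfolded in 6 M guanidine and washed extensively while immobilised. That should remove noncovalent passengers, and phosphate-buffered saline supplies no amino acids to replace them. Another stripping step would add nothing.

Could refolding have produced an inactive protein? Circular dichroism alone would not exclude it, but a monomer with the expected spectrum and a sharp melt is good evidence of a cooperative fold. These proteins generally refold well and usually need no cofactor. A subtly damaged pocket remains possible, though nothing here favours it.

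Next I wonder whether binding could go unseen. At 2 mM, ligand is in hundredfold excess over protein and far above the micromolar or tighter dissociation constants typical of this family. Such binding should raise the melting temperature by several degrees. With an ordinary unfolding enthalpy, a shift under half a degree suggests millimolar affinity at best. The dye could be reporting only one domain, but ligands bind between the two lobes and usually stabilise both, so I doubt that explains it.

That leaves the annotation, which reflects family resemblance and predicts exact specificity poorly. Pseudomonas putida uses many related nutrients that my panel omits, and a similar pocket could readily prefer one of them.

I would conclude, with fairly high confidence, that the protein's ligand is not among the twenty standard amino acids. Next I would run the same assay on the same preparation with a broader metabolite panel, including D-amino acids, ornithine, citrulline, GABA and other omega-amino acids, betaines, polyamines and dipeptides.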